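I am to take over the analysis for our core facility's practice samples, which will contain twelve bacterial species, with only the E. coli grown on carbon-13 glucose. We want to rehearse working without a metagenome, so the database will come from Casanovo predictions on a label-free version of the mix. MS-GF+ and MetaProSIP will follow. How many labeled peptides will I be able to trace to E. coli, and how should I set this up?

My instinct is to keep plenty of predictions, because a missing sequence can't be found. But every extra entry is also a competitor. Even for pure E. coli, raw Casanovo output has roughly ten non-reference peptides for each reference one, and a higher cutoff mostly removes the non-reference kind.

In a mix like mine, some of those extras have the same mass as an E. coli peptide and beat it in MS-GF+. They are probably misreadings, though that is unproven. MetaProSIP can still call the spectrum labeled, so I could see plenty of label while failing to connect it to E. coli.

Could I tidy up later? With only top hits saved, throwing out the variant just leaves me with nothing for that spectrum. It has to be absent when the search runs.

Moving from 0.95 to 0.99 should cost a few peptides and leave me roughly 10% ahead in labeled reference matches. I'll write only predictions above 0.99 to the database, search at 1% spectrum-level false discovery rate, and then call labels.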